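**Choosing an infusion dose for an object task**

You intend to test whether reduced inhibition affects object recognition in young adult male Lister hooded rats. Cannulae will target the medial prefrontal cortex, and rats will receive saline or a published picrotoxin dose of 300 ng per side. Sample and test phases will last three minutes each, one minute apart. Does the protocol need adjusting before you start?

Keep the published dose and run the standard comparison.

Picrotoxin complicates this task when it goes into the ventral hippocampus. There, in the same strain, as little as 100–150 ng per side reduces sample exploration and can trigger wet dog shakes in most rats and seizures in a few, without aversive procedures. A fall in preference may then be a by-product of those effects or a true loss of recognition, and the dose needs its own pilot.

Your cannulae target the medial prefrontal cortex. At that site, 300 ng per side causes no visible seizure-related signs and does not reduce sampling. The larger amount is no cause for alarm, because the problem depends on where the drug goes.

1. Habituate the rats to the arena and to handling for infusions.
2. Counterbalance treatment order, object identity and the side of the new object. Use fresh objects for each session.
3. Infuse saline or picrotoxin, keeping the wait before testing constant, and carry out normal welfare observation.
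4. Allow three minutes with two identical objects, remove the rat for one minute, and allow three minutes with one familiar and one new object. Clean the arena and objects between phases.
5. Score time at each object in both phases, blind to treatment. Infusion results are not uniform across laboratories, so look over your sample times and welfare notes as you go.
6. Calculate (novel − familiar)/(novel + familiar), and compare both this index and the object times between treatments.
7. Confirm cannula placements histologically.

Proceed at 300 ng per side, without a dose-lowering series or matched sampling, and interpret the scores as you normally would.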